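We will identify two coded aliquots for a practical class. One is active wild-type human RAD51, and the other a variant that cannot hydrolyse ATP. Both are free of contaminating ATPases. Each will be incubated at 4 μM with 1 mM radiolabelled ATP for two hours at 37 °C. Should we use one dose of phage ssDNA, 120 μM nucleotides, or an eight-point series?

Stray enzymes would ordinarily be the concern, but these preparations contain none.

The single dose is a large surplus of activator, and overshooting an optimum can reduce the output you want. Harsh reduction of a nanobody, for instance, yields less correctly coupled product, probably by opening an internal bond. With RAD51, DNA well above three nucleotides per protomer slows wild type, enough to hide a nearly twofold defect.

To mislead, however, that decline must close the gap between the proteins. At your ratio of 30, wild type may well be slowed, but it still hydrolyses ATP and the other protein doesn't. The single dose will answer your question.

1. Mix each aliquot with 120 μM nucleotides, alongside the usual protein-free blank.
2. Add ATP and sample over two hours.
3. Assign wild type to the aliquot whose product accumulates above the blank.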